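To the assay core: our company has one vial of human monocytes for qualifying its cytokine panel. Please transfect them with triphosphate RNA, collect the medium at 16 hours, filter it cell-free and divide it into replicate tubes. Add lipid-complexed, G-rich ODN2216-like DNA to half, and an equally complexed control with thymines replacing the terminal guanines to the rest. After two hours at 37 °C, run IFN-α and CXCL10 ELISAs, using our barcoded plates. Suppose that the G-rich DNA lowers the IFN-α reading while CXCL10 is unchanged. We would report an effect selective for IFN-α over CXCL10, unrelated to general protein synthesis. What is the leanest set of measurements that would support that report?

A selective fall in a secreted cytokine usually calls for viability, transcript and translation controls, because the treatment is normally applied to living cells that could simply be making less protein. Here the monocytes are gone before the DNA arrives. Both cytokines have already been made, and filtered medium cannot support meaningful synthesis or a TLR9 response. Those controls would consume scarce material to exclude something the design already excludes.

The single vial is not a serious weakness either. Every tube comes from one pool, so donor, transfection efficiency and leftover RNA are shared. The replicates establish an effect in this medium, which is the scope of the report. Adsorption to lipid and decay over two hours are covered by the equally complexed thymine control. Guanine tails may change how the DNA assembles, but that would be part of the sequence effect.

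What remains is something happening in the tube or the well. The G-rich material could sequester IFN-α, mask an epitope or interfere with an antibody. Separating these would matter for a claim about binding or biological neutralization, but any of them would be an effect on measured IFN-α that is independent of synthesis.

The comparison does depend on CXCL10 being able to show a fall. Stimulated monocytes can produce enough to saturate an ELISA, and a saturated signal would look unchanged. Diluting into range solves that, although it also dilutes the DNA, so the selectivity belongs to the two assays as run and need not reflect a preference between the proteins themselves.

Run just the two planned ELISAs on the replicate G-rich and control tubes, with both analytes within their standard curves. Report that, at the stated dilutions, G-rich DNA selectively lowered measured IFN-α relative to CXCL10 in cell-free medium, independently of protein synthesis. I am confident that this statement needs no further measurements.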